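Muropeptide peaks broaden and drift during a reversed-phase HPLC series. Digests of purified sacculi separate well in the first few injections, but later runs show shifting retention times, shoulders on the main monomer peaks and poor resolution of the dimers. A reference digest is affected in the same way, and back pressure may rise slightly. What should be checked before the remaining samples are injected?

The most likely cause is fouling of the guard column or column inlet by material in the digests, such as residual SDS, enzyme or undigested wall. The affected reference places the fault in the column or system, and gradual deterioration with rising pressure suggests something is accumulating. Pause the series and freeze the remaining samples.

First replace the guard and inline filter, re-equilibrate and run the reference. If resolution is still poor, flush out the buffer with about 20 column volumes of 5% methanol in water, then wash with increasing methanol or acetonitrile up to 90 to 100%. Return through low organic solvent before restoring buffer, because phosphate can precipitate. Persistent shoulders on every peak suggest a partly blocked frit or an inlet void. Backflush if the manufacturer allows it, and replace the column if that fails.

If peak shape recovers but retention still drifts, check the mobile phase and temperature, since muropeptides are sensitive to small changes in both. Make fresh, filtered buffers at the exact pH, cap them against evaporation, confirm the oven is stable and allow at least ten column volumes of re-equilibration between runs. Fluctuating pressure calls for purging the pump and checking for leaks or a sticking valve.

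Before restarting, check the digests so that the problem does not return. Heat-inactivate the muramidase, spin for ten minutes at top speed and filter the supernatant. Confirm that borohydride-reduced samples are at about pH 3 to 4, and spin again after acidifying or thawing. Test any retained sacculi washes for SDS with the methylene blue assay. Filtration will not remove dissolved SDS, so contaminated preparations are best rewashed and digested again from spare sacculi.

Resume when two consecutive reference runs match the early chromatograms, then repeat the reference every five or six samples and log the starting pressure. Rerun any samples acquired after the deterioration began, as their dimer areas will be unreliable.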